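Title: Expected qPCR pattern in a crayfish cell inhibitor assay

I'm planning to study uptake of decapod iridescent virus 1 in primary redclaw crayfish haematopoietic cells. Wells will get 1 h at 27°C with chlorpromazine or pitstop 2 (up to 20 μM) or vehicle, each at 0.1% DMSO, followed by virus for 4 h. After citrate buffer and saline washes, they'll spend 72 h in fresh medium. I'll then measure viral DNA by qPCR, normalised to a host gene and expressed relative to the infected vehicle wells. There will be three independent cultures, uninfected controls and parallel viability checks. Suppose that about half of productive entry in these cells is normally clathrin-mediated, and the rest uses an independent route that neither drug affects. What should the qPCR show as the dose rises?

Chlorpromazine and pitstop 2 inhibit clathrin-mediated uptake, and the citrate wash removes or inactivates virus left outside, so viral DNA at 72 h roughly tracks productive entry while replication remains unsaturated. DMSO can affect membranes and endocytosis, but generally at percent-level concentrations. Yours is only 0.1% and is identical in the drug and vehicle wells, so it won't distort the comparison.

Expect normalised viral DNA to fall as either dose rises, levelling off at roughly 50% of vehicle if the clathrin route is fully blocked. That is about one extra qPCR cycle. Incomplete inhibition at 20 μM would leave it somewhat higher. It won't approach zero, because the independent route keeps admitting virus.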